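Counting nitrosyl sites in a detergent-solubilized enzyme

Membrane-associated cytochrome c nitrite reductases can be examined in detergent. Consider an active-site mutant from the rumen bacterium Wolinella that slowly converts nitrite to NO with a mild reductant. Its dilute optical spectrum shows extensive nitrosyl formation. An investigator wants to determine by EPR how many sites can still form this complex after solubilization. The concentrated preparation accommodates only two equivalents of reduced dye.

A nitrosyl spin count includes only the sites holding NO at the moment of freezing. Once turnover has spent the dye, sites that lose NO are no longer replenished from nitrite. Intact protein can therefore appear more than half damaged.

The remedy is to favor rebinding with surplus NO. Incubate 60 µM enzyme, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate for half an hour in oxygen-free pH 7 buffer. Introduce diethylamine NONOate to about 1.8 mM from alkaline stock, seal, and allow a further hour before freezing. Such patience matters for mutants, whose reduction seems to be driven by sluggish release of the proximal ligand.

Doubly integrate an unsaturated spectrum recorded near 100 K, calibrate with Cu-EDTA, and divide by the diluted active-site concentration. A portion frozen before donor addition should be weaker but similar in shape.

Evidence for complete filling is narrow. Before blaming a shortfall on detergent, check at 10 µM enzyme, with the same ratios, that absorbance at 375–380 nm has stopped rising by the chosen time.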